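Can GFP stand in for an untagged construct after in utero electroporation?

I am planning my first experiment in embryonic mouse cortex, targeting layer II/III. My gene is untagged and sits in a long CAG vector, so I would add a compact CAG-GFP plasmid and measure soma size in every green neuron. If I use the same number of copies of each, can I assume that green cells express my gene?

Not with that pair. When plasmids of unequal size go into embryonic mouse cortex together, the large one labels later-born neurons near the surface, and the small one labels those along with deeper neurons. This happens with the same promoter and equal copy numbers. Your green population would include cells without detectable expression of your gene, diluting any real effect on soma size.

A depth cutoff will not rescue the analysis. Cells expressing just the small plasmid sit only around 30–40 μm deeper on average, and the two populations overlap heavily.

Use plasmids of matching size, which largely prevents the problem. A convenient route is to take your long vector, replace the gene with GFP, and make up the missing length with noncoding DNA outside the expression cassette. Bring your empty control vector to that length too, so that the control group samples comparable neurons. Check the preparations uncut on a gel and keep them on ice.

Then inject the full-length GFP plasmid with either your gene or the padded control, at 2 μg/μL each.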